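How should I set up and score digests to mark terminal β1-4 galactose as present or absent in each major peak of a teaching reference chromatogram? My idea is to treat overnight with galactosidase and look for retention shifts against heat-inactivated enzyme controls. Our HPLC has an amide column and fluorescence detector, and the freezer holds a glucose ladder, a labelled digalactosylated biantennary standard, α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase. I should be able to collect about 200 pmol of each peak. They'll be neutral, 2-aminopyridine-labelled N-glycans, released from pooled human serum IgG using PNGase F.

On an amide column, losing a galactose makes a glycan elute earlier by roughly one glucose unit, which should be easy to resolve. With fluorescence detection, 200 pmol is ample for a digest, its control and a repeat.

Suppose a peak moves. Could anything other than terminal β1-4 galactose explain it? The bovine testis enzyme also removes β1-3 galactose, so for an unknown sample the linkage would remain open. These glycans, however, come from human serum IgG, whose antennary galactose is overwhelmingly β1-4 linked. A trace of another linkage would not account for a major peak shifting, so the source supplies the specificity that the enzyme lacks. Retention drift and buffer effects are covered by the ladder and the heat-inactivated control. Contaminating hexosaminidase could mimic a shift, but it would also trim the digalactosylated standard beyond the expected two residues.

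What if a peak stays put? Inactive enzyme would leave the standard unmoved too. Sialic acid cannot be capping the galactose in neutral glycans. Fucose on an antenna can block cleavage, but the fucose in major IgG glycans is α1-6 linked to the core, where it does not interfere. Your α1-3,4 fucosidase therefore has no job here.

A partial shift could mean either incomplete digestion or coeluting structures. Complete conversion of the standard would favour a mixture, particularly if the product has lost all the galactose expected for that peak.

Go ahead with your plan. Dry each fraction to remove the solvent, redissolve it in the enzyme's recommended acidic buffer, and incubate aliquots of about 20 pmol overnight at 37 °C with active or heat-inactivated enzyme. Treat the standard identically, and express retention in glucose units. Provided the standard converts cleanly by about two units, score a peak as present when it moves earlier by about one or two units, absent when it matches its control, and mixed when only part moves. The teaching legend can state that the β1-4 assignment rests on the digest together with the known structures of human IgG glycans.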